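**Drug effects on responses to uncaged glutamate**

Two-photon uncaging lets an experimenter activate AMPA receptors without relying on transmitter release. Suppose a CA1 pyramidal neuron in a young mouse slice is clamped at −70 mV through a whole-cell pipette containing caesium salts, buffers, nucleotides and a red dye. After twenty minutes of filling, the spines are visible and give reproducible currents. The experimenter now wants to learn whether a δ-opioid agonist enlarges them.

Include 100 µM spermine in the pipette, even at −70 mV. While dye enters, native polyamines escape, freeing calcium-permeable AMPA receptors from block. Currents can double before baseline begins, hiding enhancement by δ agonists or tianeptine, which apparently relieve that same block independently of disinhibition. Findings vary among laboratories, so interleave cells with and without spermine, following electrically evoked currents from break-in while the dye spreads. Direct enhancement by µ agonists is disputed. For these, also compare field responses with and without GABA-A blockade, since an effect lost under blockade suggests disinhibition.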